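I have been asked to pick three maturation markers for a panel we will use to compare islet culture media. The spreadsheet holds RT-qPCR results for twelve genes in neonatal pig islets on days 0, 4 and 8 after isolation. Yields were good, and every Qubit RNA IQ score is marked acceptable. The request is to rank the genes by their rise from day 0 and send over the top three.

Rises like these can appear because fresh islets carry RNase-rich acinar cells that mostly disappear by day 3, so later RNA amplifies better. My ranking could simply reward fragile transcripts. Badly degraded RNA can pass IQ, so I will presume day 0 is degraded, with an RNA integrity number (RIN) near 2. Evidence on IQ is limited, so I will check every sample on the Bioanalyzer, requiring similar RINs, ideally 7 or more. If only day 0 fails, I will rank on day 4 versus day 8.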